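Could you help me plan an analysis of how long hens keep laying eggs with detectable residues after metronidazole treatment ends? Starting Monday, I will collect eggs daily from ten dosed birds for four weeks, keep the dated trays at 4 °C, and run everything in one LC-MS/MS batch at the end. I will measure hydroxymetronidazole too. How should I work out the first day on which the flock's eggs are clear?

Homogenise each egg on its collection day and freeze single-use portions at −20 °C, which preserves both compounds for a month. Your earliest trays would otherwise lose over half their metronidazole and around three quarters of the metabolite. Weak positives could turn negative, making the flock seem clear too soon. If you can only refrigerate, choose sensitivity and calibration for the amounts left at analysis. Loss rates are poorly established, so compare some portions fresh and stored, and do not back-correct. Using promptly frozen samples, take the first day from which both compounds stay undetected in every egg.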